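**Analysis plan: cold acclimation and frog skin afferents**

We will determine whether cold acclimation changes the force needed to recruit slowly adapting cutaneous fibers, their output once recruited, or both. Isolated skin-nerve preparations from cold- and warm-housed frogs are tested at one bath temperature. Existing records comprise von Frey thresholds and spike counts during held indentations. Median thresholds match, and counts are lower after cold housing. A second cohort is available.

A filament threshold only locates the true value between two forces, often about twofold apart. Groups can therefore share a median despite a substantial shift, and we will treat the existing threshold result as unresolved.

In the second cohort, the primary outcome will be measured force at the first evoked spike during a continuous, feedback-controlled ramp at the receptive field's most sensitive site. Pilots will begin at 10 mN per second up to 100 mN, with range and speed reduced if firing starts almost at once. Settings and tip will then be locked. Units that never fire will be censored at the maximum.

For each fiber class, we will estimate the cold-to-warm threshold ratio and confidence interval, accounting for fibers sharing a frog. Preservation will require the whole interval to lie within a margin chosen beforehand.

Separate 10-second steps will measure output. We will examine whether fewer units answer the weakest steps and whether slopes still differ after subtracting individual thresholds from force.

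Because the ramp's advantage rests on indirect evidence, each unit will also receive filaments. The two measures will be compared without pooling.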